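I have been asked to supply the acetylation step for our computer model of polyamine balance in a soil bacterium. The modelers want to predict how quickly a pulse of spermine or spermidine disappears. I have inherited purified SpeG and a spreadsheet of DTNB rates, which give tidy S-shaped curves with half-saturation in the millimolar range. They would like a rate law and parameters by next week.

First I need rates from enzyme that stays with its polyamine through every dilution and pre-incubation, with acetyl-CoA added last. Polyamine binds an allosteric site between the subunits and may prime them. If the spreadsheet came from polyamine-free enzyme added last, efficiency could be about a thousandfold low, and the model could acquire a spermine threshold created by handling. Those millimolar values make me suspicious.

My buffer will be 70 mM Bicine pH 8.0, 40 mM NaCl, and 0.01% Triton X-100, without albumin, which can accept acetyl groups. I'll store tag-cleaved, reductant-free enzyme at −80°C in aliquots of 100 µg/mL with 4 mM of the matching polyamine.

The 40× stocks get 0.4 mM polyamine and, initially, 40 nM monomer for spermine or 100 nM for spermidine. I'll dilute these twentyfold into double-strength polyamine solutions, spanning up to 1.5 mM final and counting the 10 µM carried into each reaction. Portions of 50 µL then pre-incubate. The necessary time is unsettled, so I'll increase it until rates hold steady.

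Each well starts with 50 µL of 2 mM acetyl-CoA in 70 mM Bicine pH 8.0 and runs at 22°C for five minutes at most. Primed enzyme could exhaust my lowest concentrations, so I'll trim time or enzyme toward 10% consumption. I'll stop with 100 µL of 6 M guanidine-HCl and develop with 100 µL of 0.4 mM DTNB plus 1 mM EDTA, both in 100 mM Tris pH 8.0, reading at 405–412 nm against thiol standards and matched enzyme-free blanks.

Then I'll fit v = Vmax·Sⁿ/(Kⁿ + Sⁿ), with S the polyamine concentration and K its half-saturating value, and compare against n = 1.

Priming isn't established for this homolog, so I need an otherwise identical unprimed series. Nobody knows which state predominates in cells, so the modelers will get both parameter sets, labeled by order of addition.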